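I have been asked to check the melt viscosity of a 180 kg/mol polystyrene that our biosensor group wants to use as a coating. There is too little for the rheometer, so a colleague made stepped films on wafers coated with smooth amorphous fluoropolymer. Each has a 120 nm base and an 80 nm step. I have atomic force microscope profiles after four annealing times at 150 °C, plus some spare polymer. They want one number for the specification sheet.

A quick no-slip fit would give me a viscosity about seven times too low, and it could look convincing. Long polystyrene chains slide on this coating even during slow levelling.

First I need the slip length b. I use b_ideal = aN[1 + (N/Ne)²], b* = aNe/n and 1/b = 1/b_ideal + 1/b*. The constants are monomer size a = 0.3 nm, Ne = 517 monomers between entanglements, and n = 0.45 adsorbed chains per chain cross-section. They belong together, so I must not substitute a textbook Ne. With N = 180,000/104 ≈ 1,730 monomers, I get about 330 nm.

That makes sense. Above roughly 100 kg/mol, b levels off near 300–350 nm, on a scale set by aNe. Tens of nanometres would suit only short chains. Dewetting values would be far too large, probably because gentle flow leaves some chains adsorbed, although that explanation is inferred.

My base plus half the step is h₀ = 160 nm, so the speed-up is F ≈ 1 + 3b/h₀ ≈ 7. Sliding carries most of the flow. My step is not shallow, so this factor is only a guide.

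These profiles alone cannot reliably separate slip from low viscosity. I will anneal an identical film on bare silicon beside a coated sample and fit the silicon profile with b = 0. That gives v, the surface tension divided by viscosity. Holding v and the measured thicknesses fixed, I will fit only b to the coated sample by numerically solving:

∂h/∂t = −(v/3) ∂/∂x[(h³ + 3bh²) ∂³h/∂x³]

Then I will check that the profiles collapse against x/t^(1/4) and that a second thickness gives the same b. The equation assumes b is much smaller than h, so my fitted b could be up to about 30% low. If the collapse fails after the initial transient, I will consider a strong-slip model.

The specification sheet gets the surface tension divided by the v from silicon.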